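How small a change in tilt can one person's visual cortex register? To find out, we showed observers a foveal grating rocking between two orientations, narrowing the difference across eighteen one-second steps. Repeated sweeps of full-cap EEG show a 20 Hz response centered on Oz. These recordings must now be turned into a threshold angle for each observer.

A quick average-referenced analysis could set the angle too high, mistaking a buried response for an absent one.

To see why, let Oz carry response R and background of size N. Both largely survive whole-head averaging, so detectability follows R/N. Now subtract the mean of O1, O2, POz and Iz. If fractions p of the response and q of the noise survive, detectability becomes (p/q)(R/N). A focal response keeps p substantial, while shared background makes q small. We gain whenever p exceeds q.

Adding Oz to that reference changes nothing essential, since Oz − five-channel mean = 0.8 × (Oz − neighbor mean). This approximate Laplacian scales response and noise equally.

Accordingly, mend bad channels and subtract the five-channel mean throughout. Transform each step's trial-averaged waveform and compute z = (20 Hz amplitude − flank mean)/flank SD, with flanks at 13–18 and 22–27 Hz. Choose the electrode with the best mean z over the nine widest angles. Read toward narrower angles, taking the last nonsignificant step with three or more of the four before it exceeding 2.33.

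Nothing guarantees that p exceeds q, so compare z-scores and repeatability under each reference.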